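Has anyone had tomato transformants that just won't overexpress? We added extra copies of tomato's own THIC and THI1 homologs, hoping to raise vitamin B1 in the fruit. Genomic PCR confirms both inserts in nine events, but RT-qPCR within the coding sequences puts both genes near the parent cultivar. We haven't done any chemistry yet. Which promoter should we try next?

Test the events you have before rebuilding anything. Your assay adds native and introduced transcripts together, so a fall in one can hide the other. Arabidopsis with both transgenes can have ordinary totals and over ten times the usual free thiamin. The likely reason is repression of native THIC through its riboswitch, and of native THI1 by an unknown route. That evidence is limited to seedlings and is indirect, so check whether it applies to tomato fruit.

Collect fruit at one ripening stage and hour, and divide each sample for RNA and chemistry. Amplify a transcribed, construct-only region of each transgene. The parent must give no signal, and a weak confirmed overexpressor serves as calibrator. An untranslated region found only in the native transcript will show whether that copy has dropped.

Then quantify thiamin, thiamin monophosphate and thiamin pyrophosphate by LC–MS/MS. Report free thiamin separately from their molar sum, since a large rise in a small pool may add little total B1. Suspect silencing if transgene RNA is missing and the metabolites match the parent.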